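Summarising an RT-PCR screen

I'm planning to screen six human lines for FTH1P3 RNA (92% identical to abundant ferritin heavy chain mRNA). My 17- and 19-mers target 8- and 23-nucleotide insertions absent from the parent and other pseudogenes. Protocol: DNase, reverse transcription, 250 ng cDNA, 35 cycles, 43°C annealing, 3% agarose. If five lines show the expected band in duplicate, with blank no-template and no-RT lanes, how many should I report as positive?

With 92% identity and annealing at 43°C, the main thing to weigh is whether abundant ferritin heavy chain cDNA could give your band. However, overall identity matters much less than the sequence under the primers. Your 19-mer targets an insertion long enough to contain it, and the 8-nucleotide insertion accounts for nearly half of the 17-mer. Even if the shorter primer occasionally misprimed on the parent, exponential amplification would need the other to bind too, at a position giving the expected size. That is unlikely when its target is absent from both the parent and the other pseudogenes. A low annealing temperature is also reasonable for such short primers, and stray products would usually differ in size on 3% agarose.

Genomic DNA could give an identical band, because a processed pseudogene has no introns to distinguish it from cDNA. But enough DNA to do that would also amplify without reverse transcriptase, and those lanes are blank after your DNase treatment.

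On those results, report five of six lines (83%) as positive for FTH1P3 RNA, and the sixth as not detected under these conditions. Sequencing one band would be a simple confirmation, but I would expect the count to stand.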